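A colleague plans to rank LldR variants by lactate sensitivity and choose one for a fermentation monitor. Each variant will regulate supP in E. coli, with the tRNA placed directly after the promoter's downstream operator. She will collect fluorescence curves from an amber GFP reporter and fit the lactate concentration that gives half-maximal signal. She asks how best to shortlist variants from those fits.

The ranking depends on an active suppressor, so revise the cassette first. Attaching this transcribed operator straight to supP can abolish its function, although RNase P trims normal precursors. Good variants could all look dead, and the fits would describe noise. Insert a hammerhead ribozyme after the operator, with its 5′ arm complementary to the tRNA's beginning and its cut immediately before the first nucleotide. This restores readthrough in practice, while a natural leader remains an unverified alternative. Confirm induction with wild-type LldR, then shortlist variants by half-maximal concentration among those with clear responses.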